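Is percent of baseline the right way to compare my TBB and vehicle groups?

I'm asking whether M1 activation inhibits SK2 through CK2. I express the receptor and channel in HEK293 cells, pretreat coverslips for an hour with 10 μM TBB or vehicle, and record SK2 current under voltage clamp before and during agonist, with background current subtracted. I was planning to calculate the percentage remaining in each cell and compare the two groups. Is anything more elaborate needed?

Go ahead with that comparison, and report the difference with a confidence interval. If CK2 is required, TBB should bring the remaining current closer to 100%.

TBB pretreatment causes trouble when SK activity is inferred from EPSP decay in neurons. There, the drug can slow decay by another route, so a normalized response looks blocked while the channels are still being inhibited. Labs differ on this, so check TBB alone if you ever move to synaptic recordings. You are measuring the channel's current directly, with no EPSP involved, so your planned analysis fits.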